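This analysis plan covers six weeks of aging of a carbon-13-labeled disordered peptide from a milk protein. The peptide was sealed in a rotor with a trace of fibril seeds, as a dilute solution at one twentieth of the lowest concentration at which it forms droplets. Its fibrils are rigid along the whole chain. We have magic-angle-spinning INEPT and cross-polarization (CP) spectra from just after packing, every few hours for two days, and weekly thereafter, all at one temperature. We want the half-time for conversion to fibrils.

We will treat INEPT area as a measure of dissolved peptide and fit its decline to a plateau.

That reading requires a steady signal per mobile molecule. Area is approximately proportional to N × exp(−tH/T2H − tC/T2C), where N is the mobile population, tH and tC are the total proton and carbon transfer delays, and T2H and T2C are the transverse relaxation times. In aging droplets, INEPT can rise over weeks despite accumulated solid, probably because protein in the crowded interior comes to tumble faster. Results on this are mixed between laboratories, so anyone with droplets should check their own linewidths and relaxation times.

Our peptide is far too dilute to form droplets. It tumbles freely in buffer from the start, and there is no viscous interior that could loosen. The ordinary analysis therefore applies.

1. We will process all spectra identically, scale for the number of scans, and integrate fixed aliphatic regions.
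2. We will divide each INEPT area by the first, counting time from the addition of seeds.
3. We will fit A(t) = P + (A0 − P) × exp(−kt), where A0 is the area at seeding, P is the plateau, and k is the rate constant. The fit will allow roughly 10% intensity uncertainty between sessions.
4. We will inspect residuals and line shapes as routine quality control, using a decreasing sigmoid if there is a lag.
5. We will fit CP growth to confirm that rigid material appears on a similar timescale. Absolute CP and INEPT areas will not be compared, because their transfer efficiencies differ.
6. We will report the half-time as ln(2)/k, or as the sigmoid midpoint, with its confidence interval.

The model needs no late rising term or relaxation correction.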